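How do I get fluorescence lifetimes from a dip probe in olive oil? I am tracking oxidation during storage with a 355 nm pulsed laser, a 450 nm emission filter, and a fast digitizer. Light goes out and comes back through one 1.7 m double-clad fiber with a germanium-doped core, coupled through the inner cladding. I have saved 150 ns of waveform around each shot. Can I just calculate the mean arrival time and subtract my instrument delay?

First cut each record at the valley just before the oil's pulse, and discard everything earlier. To find that point, compare oil with clean water. Both should show an early flash, but only oil should add a pulse about 17 ns later.

The flash is your fiber fluorescing, and some passes straight through a 450 nm filter. With cladding coupling it originates mostly at the laser end, probably because ultraviolet entering the core is absorbed quickly. It can therefore fade while the excitation travels to the oil and the emission travels back. Leave it in, and a 5% share of the signal takes nearly a nanosecond off your answer.

Now your calculation works. Remove the constant baseline, keep the oil's full rise plus five to seven lifetimes, and evaluate ΣtI(t)/ΣI(t), with I as the signal. Subtract the instrument delay, measured as a known dye's similarly cropped centroid minus its lifetime.

This has had little testing across instruments, so make sure the flash does not saturate your detector and water is flat after the cut. If a tail remains, subtract the water trace or use more fiber.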